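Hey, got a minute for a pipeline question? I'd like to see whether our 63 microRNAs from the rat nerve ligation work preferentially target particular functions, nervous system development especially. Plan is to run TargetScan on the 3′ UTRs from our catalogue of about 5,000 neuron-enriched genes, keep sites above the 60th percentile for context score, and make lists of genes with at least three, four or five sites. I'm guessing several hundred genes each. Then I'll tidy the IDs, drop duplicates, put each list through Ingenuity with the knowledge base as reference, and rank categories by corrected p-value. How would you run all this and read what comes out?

I'll start with what each step selects besides microRNA targets. The catalogue looks like a neutral starting point, but it has already selected for neuronal function. Every list comes from those 5,000 genes, whereas Ingenuity would compare it with the whole knowledge base. A random few hundred from the catalogue should therefore also look enriched for nervous system development. As a rough illustration, if that category covers 20% of the catalogue and 8% of the reference, a random 400 genes would contain 80 members against 32 expected. That is overwhelmingly significant without any targeting, and correcting the p-values won't remove it.

Requiring three, four or five sites also selects long 3′ UTRs, which are common in neural developmental and regulatory genes. The context score cutoff doesn't remove that advantage. With 63 microRNAs it could be substantial, and enrichment that strengthens across the nested lists could simply reflect increasing length. Tidying IDs should matter much less, provided isoforms and shared seeds aren't counted repeatedly.

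As planned, then, I would expect nervous system development to rank highly whether or not your microRNAs favour it, and I couldn't read that as preferential targeting.

I would instead use as the reference only those catalogue genes that had a scorable UTR and mapped into Ingenuity. I would collapse microRNAs into seed families, count distinct sites on one UTR per gene, and choose one primary threshold. Then I would compare the category's share of my list with its share in random catalogue lists matched for size and UTR length. I would also rerun the prediction with comparable sets of unchanged, ganglion-expressed microRNAs, using exported annotations to make repetition practical. Enrichment beyond those controls would support preferential predicted targeting. If it disappears, the original signal is explained by the catalogue, UTR length or microRNA targeting in general.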